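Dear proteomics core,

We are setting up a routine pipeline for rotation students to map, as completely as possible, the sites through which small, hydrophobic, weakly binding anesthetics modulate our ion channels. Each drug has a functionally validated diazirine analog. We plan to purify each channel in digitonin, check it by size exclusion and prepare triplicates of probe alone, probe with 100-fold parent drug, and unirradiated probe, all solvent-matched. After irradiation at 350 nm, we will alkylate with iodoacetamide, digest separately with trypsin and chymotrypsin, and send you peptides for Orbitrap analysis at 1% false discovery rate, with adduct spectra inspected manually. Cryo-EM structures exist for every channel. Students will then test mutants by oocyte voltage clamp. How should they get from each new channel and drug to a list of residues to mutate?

Let's follow a labeled residue from the channel to the search result, since anything systematically lost will be missed by every student. Membrane peptides are hard to recover, but two proteases already help, and uncovered stretches can be treated as unknown. Unirradiated samples and manual inspection address false assignments. Digitonin may alter some pockets, although the oocyte tests will check whether the sites we find matter in a membrane.

Iodoacetamide creates a less obvious problem. Routine searches assume that every cysteine is carbamidomethylated, but a cysteine already carrying the probe cannot be alkylated. If the software adds the probe mass on top of that fixed modification, its prediction is 57 daltons too heavy. We would lose those adducts while unlabeled peptides still showed excellent coverage. Diazirines can also label many other side chains, so restricting the search to favored residues would lose more.

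Now consider competition. We would like the parent to displace specific labeling and leave background alone, but a hundredfold excess over probe does not guarantee occupancy. A weak, hydrophobic drug may reach its solubility limit or partition into micelles before filling the site. It may also change channel conformation or the probe's free concentration, neither of which solvent matching corrects. Real sites can therefore show little protection, while protection elsewhere can be indirect.

Finally, an adduct marks a reactive neighbor of the probe, which need not contribute to binding. The structures let us group adducts into pockets and find the side chains lining them.

I would keep the bench workflow with two precautions. First, search with the probe adduct allowed on any residue and carbamidomethylation as a variable, alternative cysteine modification. Second, use competition to rank sites without excluding any. Students should then map all reproducible, light-dependent adducts onto the structure and mutate those residues and their pocket-lining neighbors, starting with protected pockets and comparing drug modulation with baseline gating. I am fairly confident this reduces avoidable omissions, though poorly labeled sites may still escape.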